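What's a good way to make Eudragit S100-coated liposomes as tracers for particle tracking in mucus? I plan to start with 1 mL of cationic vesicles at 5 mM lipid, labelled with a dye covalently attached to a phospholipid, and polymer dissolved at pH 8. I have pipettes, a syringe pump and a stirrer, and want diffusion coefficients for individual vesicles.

**Best answer:** Dye leaking from the interior needn't concern you, because yours is anchored in the membrane. Think instead about the coat having the opposite charge to its support. Unless all the particles acquire such a coat at nearly the same moment, finished and unfinished ones can attract each other.

With a slow feed, your first vesicles become negative and probably latch onto later, positive ones. A small cluster looks like one fluorescent spot and moves sluggishly, so you would underestimate diffusion and might blame the mucus.

Comparing a few drip speeds may not expose this, as they can all clump to the same degree. Start by delivering the whole millilitre in about four seconds into 1 mL of 2.5 mg/mL S100 in 100 mM phosphate, pH 8, at 1000 rpm. Stir for 30 minutes on ice. Compare replicates with a slow feed and a single squirt, and choose the lowest reproducible size and polydispersity. Look for clusters by electron microscopy before tracking. If they persist, bracket the polymer concentration above and below, because too little aggregates the vesicles and adding more is no guaranteed cure.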